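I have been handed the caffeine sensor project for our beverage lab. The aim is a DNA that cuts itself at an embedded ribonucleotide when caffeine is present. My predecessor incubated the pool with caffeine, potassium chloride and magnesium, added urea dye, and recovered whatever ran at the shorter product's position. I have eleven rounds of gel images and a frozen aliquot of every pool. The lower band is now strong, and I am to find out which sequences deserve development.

What did a strand need to do to survive? It only needed to reach the gel slice. Potassium and magnesium went into the dye with the sample, and cations let some guanine-rich strands fold compactly even in 7 M urea. An intact strand could then run with the product and be amplified every round. Neither the band's growth nor a metal requirement would tell me which I have.

So I need proof of a cut first. I will label opposite sides of the cleavage site with different dyes. Cleavage will separate them into two fragments, whereas folding will leave both in the fast band. I will also elute that band, heat it without salt and rerun it at once beside size markers. Anything returning to full length was never cut. Finally, I will put a version without the ribonucleotide through the old workup. If the band persists, RNA cleavage cannot explain it.

For further rounds, I will do the following.

1. I will quench with EDTA at twice the magnesium concentration, which also protects the RNA linkage during heating.
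2. I will ethanol-precipitate and wash with 70% ethanol, since EDTA leaves potassium free.
3. I will dissolve the pellet in 7 M urea with EDTA and no added salt.
4. With the gel ready, I will heat at 90 °C for five minutes and load straight from the block.

That last step needs the most discipline. Folds can return within minutes of cooling, and a warm gel may not melt them.

I will look for conserved guanine runs too, but only as a warning, because real catalysts can have them. Nobody knows how often this artifact occurs, so my controls must decide. If folded strands dominate, I will restart from an early aliquot with the new workup before choosing any sensor candidates.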